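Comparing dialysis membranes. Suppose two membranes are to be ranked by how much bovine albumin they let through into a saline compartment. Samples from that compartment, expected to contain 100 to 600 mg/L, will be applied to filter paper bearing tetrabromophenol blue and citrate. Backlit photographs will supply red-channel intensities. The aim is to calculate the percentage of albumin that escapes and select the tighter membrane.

The ranking depends on resolving two concentrations, and the smallest resolvable difference is proportional to the reading scatter divided by the calibration slope. Paper made at the conventional pH 3 may therefore make different membranes look alike. Buffer it at pH 4, which steepens the calibration two- to threefold at a small cost in linear fit.

Deposit 250 mM citrate and 5–10 mM dye separately, and dry. Stronger citrate flattens the response, while very weak citrate shortens the linear range. Keep both compartments in plain saline, because buffered samples can read falsely high and inflate the apparent leakage unless pH and buffer strength are retuned for them.

Photograph samples alongside saline standards spanning 0 to 1000 mg/L, and obtain each concentration C from the fitted line. With receiving volume V in litres and loaded albumin mass M in milligrams, percentage leakage is 100CV/M. Test several pieces of each membrane for the same time. Choose the membrane with lower leakage if the difference clearly exceeds the variation between pieces, and otherwise treat them as tied.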